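On a gel, the protein LC3B runs faster once it is attached to lipid. However, a soluble intermediate formed during the reaction can run just as fast. Anyone who counts the whole fast band as product will overestimate lipid attachment.

On sucrose gradients, a peak between the two bacterial ribosomal subunits suggests stalled assembly. Yet prolonged treatment with the cell-wall drug vancomycin in the cold can give a peak there too, perhaps through lysis. In neither method does a position belong to just one species.

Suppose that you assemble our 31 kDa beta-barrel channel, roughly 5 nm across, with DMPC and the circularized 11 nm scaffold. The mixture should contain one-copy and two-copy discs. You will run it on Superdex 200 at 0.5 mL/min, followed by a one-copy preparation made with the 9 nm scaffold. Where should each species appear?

Elution volume, like the fast band or the gradient peak, can be shared by particles whose differences cancel. Here the 9 nm preparation marks the expected position, and the two-copy disc is the unexpected occupant. Matching them would make you record pairs as singles.

Expect one-copy 11 nm discs first, with two-copy discs later, near the one-copy 9 nm discs. The second barrel probably replaces lipid within a belt that cannot lengthen, producing a tighter, oval particle. The evidence covers only one protein and scaffold combination, so confirm your assignment.

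1. Subtract 2 nm from the disc diameter. If the barrels side by side match or exceed this, as here, provisionally label the later peak two-copy.
2. Store each peak separately.
3. Count barrels in cryo-EM class averages.
4. Cross-check on a calibrated gel, doubling the channel-to-scaffold molar ratio.
5. Image the 9 nm reference too, since it can shrink below its nominal size.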